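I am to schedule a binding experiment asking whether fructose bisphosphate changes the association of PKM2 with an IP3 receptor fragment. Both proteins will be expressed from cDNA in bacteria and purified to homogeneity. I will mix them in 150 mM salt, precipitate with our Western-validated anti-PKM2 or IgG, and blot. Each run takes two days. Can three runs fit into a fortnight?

What gives me pause is that the antibody earned its reputation on unfolded protein, and I will use it on folded protein. A reagent that distinguishes near twins in one state may take both in another. In cell lysate, anti-PKM2 can collect the splice isoform PKM1 along with IP3 receptors, even when PKM2 has been knocked out. If that applied here, I would need time for PKM1 blots and knockout pulldowns.

But where would PKM1 come from? The cDNA is already spliced and encodes only PKM2, and bacteria have no PKM1 of their own. However readily the antibody might bind the sister isoform, there is none in my tubes.

So I will book six working days. Each run gets antibody and IgG tubes, with and without the metabolite, and I will compare fragment recovered per unit of PKM2.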